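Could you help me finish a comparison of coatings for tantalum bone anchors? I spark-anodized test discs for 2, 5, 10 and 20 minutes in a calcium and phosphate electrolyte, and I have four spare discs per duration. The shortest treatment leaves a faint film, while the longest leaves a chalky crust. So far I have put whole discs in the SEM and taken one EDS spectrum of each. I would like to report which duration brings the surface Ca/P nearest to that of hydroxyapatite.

Each of your spectra pools X-rays from everything the beam reaches, which at 12 kV is about 1–1.5 µm of dense apatite and more if it is porous. Your faint film therefore gets blended with the oxide below. The crust may mislead through calcium-rich deposits or absorption of phosphorus X-rays, though those explanations are untested. An intact face can read as much as 0.5 or so above a polished section. Because the excess differs among coatings, it can change your winner, and no single correction removes it. I would base the choice on sections.

1. Before cutting, obtain thin-film diffraction patterns and keep your spectra. Leave all four durations in the running.
2. Cut perpendicular to the coating, embed in conductive resin, grind, and polish with diamond followed by colloidal silica.
3. Take images to measure the layers and verify that the outer edge is intact.
4. Scan from the tantalum out through the coating at 12 kV and 5,000–10,000×. Collect three or more separate lines per duration, ideally on different discs, with about three points per micrometer for crusts and ten for films. Adjacent points are not replicates.
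5. Mark the outer layer where tantalum declines and calcium and phosphorus plateau. The surface lies where both fall away into resin.
6. Average the last 2 µm of coating, omitting pores and resin. Shorten that interval if it touches the inner oxide. For a film around 1 µm thick, take 0.5 µm and accept some blending.
7. Divide mean calcium by mean phosphorus, in atomic percent, for each line. Compare each duration's mean and spread with 1.67.

The evidence for this approach is slim and its absolute accuracy is unknown, so see whether diffraction finds hydroxyapatite in your favorite. Mixtures can hit 1.67 accidentally, and carbonate, detectable by infrared, can raise the ratio. Publish the whole-disc readings too, since wet polishing may dissolve calcium salts.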